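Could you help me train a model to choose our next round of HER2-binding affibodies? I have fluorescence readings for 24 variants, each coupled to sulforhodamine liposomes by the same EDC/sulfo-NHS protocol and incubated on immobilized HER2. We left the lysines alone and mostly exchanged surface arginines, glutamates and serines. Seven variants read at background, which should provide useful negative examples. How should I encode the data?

Each of your variants went through its own random amine coupling, so those seven negatives may still bind HER2. Substitutions at other residues probably affect how much protein attaches and which way it faces, even with lysines conserved. Your model could end up learning conjugation behavior. How often this happens is unknown, so secure the labels first.

1. Put an identical Avi-tag on the parent and all variants, at a terminus clear of the binding surface.
2. Incubate 100 µM protein with BirA, 150 µM biotin, 10 mM ATP and 10 mM magnesium acetate for two hours at 30 °C. Remove free biotin thoroughly and verify near-complete labeling by neutravidin gel shift.
3. Load portions of one purified neutravidin liposome batch, titrating from about 1–4 nM protein at 1 µM lipid.
4. Compare at equal molar loading no higher than the signal peak, with blocker-only wells for each variant.

Then encode substitutions by position and train on the new signals, which represent avidity. Keep an original negative label only if this assay, or SPR with uncoupled protein, supports it.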